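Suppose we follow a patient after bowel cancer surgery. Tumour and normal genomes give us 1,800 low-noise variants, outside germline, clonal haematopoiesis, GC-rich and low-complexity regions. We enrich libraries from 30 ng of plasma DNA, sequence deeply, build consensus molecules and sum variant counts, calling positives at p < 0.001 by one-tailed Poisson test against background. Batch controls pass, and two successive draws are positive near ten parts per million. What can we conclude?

The signal begins as DNA shed by dying tumour cells. Most is cleared within hours, so fragments found in successive draws imply continuing release. Leukocyte lysis during handling would dilute them, lowering the measured fraction without creating tumour variants. Blood cell clones could supply real mutations, but these have been filtered, and a few survivors would produce counts concentrated at a few sites.

Thirty nanograms contains about 9,000 haploid genomes. Ligation, capture and consensus building leave many behind, losing mutant and normal fragments roughly equally. If a third survive, 1,800 sites provide roughly five million informative molecules, and ten parts per million corresponds to about 50 mutant ones.

Normal fragments can also become apparent mutants through base damage or early amplification errors that survive consensus. Such errors vary among sites, so their sum could be more dispersed than a Poisson model allows. At a plausible background of roughly one part per million, however, about five false molecules are expected. Even several times the Poisson variance would leave 50 far outside the noise. Explaining the result would require a roughly tenfold rise in background, twice, at selected quiet sites while batch controls stayed normal. That is unlikely, although overdispersion could matter for a borderline call.

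The two draws therefore show circulating tumour DNA at a low level, most likely from molecular residual disease, and indicate a substantially increased risk of recurrence. They do not locate the disease or establish its growth rate. Oncological review, imaging and continued serial sampling are warranted.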